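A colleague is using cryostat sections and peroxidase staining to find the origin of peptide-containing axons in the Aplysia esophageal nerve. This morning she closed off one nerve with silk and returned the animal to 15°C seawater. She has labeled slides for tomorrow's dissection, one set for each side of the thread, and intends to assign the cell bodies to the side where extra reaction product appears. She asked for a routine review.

Postpone the dissection until three days after surgery, and section the opposite nerve too. Changing the detection method does not hurry the axons. Tomorrow's sections will probably look alike, a second day is unreliable, and the extra peptide expected from rapid transport may never materialize. Instead, look for sections paler than control sections from matching levels, stained in the same batch. Pallor on the ganglion side points to mostly peripheral somata, and the reverse would suggest central ones. Evidence for the schedule is slight, so keep another animal longer if possible.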